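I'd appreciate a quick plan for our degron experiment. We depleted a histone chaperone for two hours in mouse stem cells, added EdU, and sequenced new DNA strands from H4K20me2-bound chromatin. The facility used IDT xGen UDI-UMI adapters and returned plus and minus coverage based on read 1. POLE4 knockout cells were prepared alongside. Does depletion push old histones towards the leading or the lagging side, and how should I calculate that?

SCAR-seq tracks arise by capturing a nascent strand and recording which way its read aligns, so their meaning depends on library construction. Your adapters reportedly deliver the complement, putting nascent plus strands in the minus track. The customary score would silently exchange leading and lagging.

Ask whether the facility already swapped the tracks. If not, calculate (R − F)/(R + F), with R as minus and F as plus. Documentation of this reversal is sparse, so let your POLE4 knockout decide. It should lean moderately towards lagging, scoring positive left of initiation zones and negative to their right.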